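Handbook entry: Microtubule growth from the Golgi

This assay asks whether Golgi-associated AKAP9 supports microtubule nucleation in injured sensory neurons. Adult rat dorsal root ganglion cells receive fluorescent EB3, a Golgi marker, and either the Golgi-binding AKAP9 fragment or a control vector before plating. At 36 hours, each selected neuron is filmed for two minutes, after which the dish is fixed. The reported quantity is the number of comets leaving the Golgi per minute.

A hasty verdict would wrongly dismiss these movies because the fragment harms neurons. That harm undermines multi-day regrowth recordings, where death resembles failed initiation and marked CRISPR knockout is needed. This assay ends at 36 hours, within the fragment's working range, so run it as usual.

1. Prepare both groups from the same dissociation, so that animal differences do not masquerade as treatment effects.
2. Keep total plasmid at or below 2 µg per reaction and change the medium two hours later, to limit transfection stress.
3. Choose intact, expressing neurons by identical criteria in both groups. The fragment's window is only roughly defined, so glance at cell health in your own dishes.
4. Alternate between groups under identical imaging settings, because nucleation changes with time after injury.
5. Count Golgi-derived comets blind and divide by movie duration. Summarise by rat, since neurons from one animal are not independent replicates.
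6. Stain the fixed cells to verify displacement of endogenous AKAP9. You can then read a lower comet rate as evidence that its Golgi pool supports nucleation.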